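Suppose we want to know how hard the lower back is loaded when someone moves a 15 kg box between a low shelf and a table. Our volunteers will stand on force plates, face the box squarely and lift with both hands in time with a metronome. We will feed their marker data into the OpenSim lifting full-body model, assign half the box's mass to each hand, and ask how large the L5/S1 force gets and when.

Look at how we have told the model about the box. Each hand receives F = −(m/2)(a − g), with box mass m, hand acceleration a and gravity vector g. Through the middle half of the lift, that serves us well. But we asked about peaks at pickup and placement, and most of those come out too high: by roughly 20–25% at the table and about 10% when setting down on the shelf. The shelf pickup can be right. Peaks also slide towards the ends of handling, by up to a tenth of the phase. The likely reason is that we apply the whole weight while the furniture still bears some.

Results differ between labs, so check your own trials. Plot the vertical pelvis residual, the artificial force that balances the model, beside L5/S1 force. Any peak where it exceeds 5% of peak net external force is unverified.

Because our question concerns peaks, we will put six-axis load cells in the handles, apply their readings as external loads in laboratory coordinates, and leave the box's mass out.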